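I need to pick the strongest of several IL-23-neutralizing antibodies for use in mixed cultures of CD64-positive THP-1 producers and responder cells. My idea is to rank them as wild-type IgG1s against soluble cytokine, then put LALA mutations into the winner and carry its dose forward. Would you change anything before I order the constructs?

Yes, order both Fc versions of each contender. They will look alike against premixed IL-23, but among your producers expect the wild type to be about 5 to 20 times more potent. That edge requires binding to Fcγ receptors, presumably CD64.

Titrate each pair on a shared plate, in co-culture and premixed with conditioned medium, using identical reporters and an isotype control. Go from no inhibition to maximal inhibition, without counting on either soluble IC50 carrying over. If the gap is confined to co-culture, take your winner and its dose from the LALA curves there.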